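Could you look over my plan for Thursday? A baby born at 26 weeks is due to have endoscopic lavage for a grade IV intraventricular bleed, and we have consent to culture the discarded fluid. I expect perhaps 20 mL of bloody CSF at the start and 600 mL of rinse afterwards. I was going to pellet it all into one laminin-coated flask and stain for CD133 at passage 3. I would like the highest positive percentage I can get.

Build Thursday's culture from the 20 mL alone. At passage 3 you can expect about two thirds of its cells to be CD133-positive, while rinse fluid gives only about a quarter, so putting everything in one flask would probably cost you purity.

Ring the surgeon today and ask for that opening CSF to be drawn into its own 50 mL syringe, capped and labelled, before any irrigation runs in. When it arrives, spin it at 370 × g for 10 minutes and plate the pellet by itself, keeping the rinse out of that flask.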